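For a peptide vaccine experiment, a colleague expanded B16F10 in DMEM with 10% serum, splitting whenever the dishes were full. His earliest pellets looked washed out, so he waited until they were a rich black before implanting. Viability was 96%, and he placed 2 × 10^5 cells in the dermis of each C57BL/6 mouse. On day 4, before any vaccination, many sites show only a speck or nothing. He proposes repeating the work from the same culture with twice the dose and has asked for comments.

The washed-out cells were the ones to use. B16F10 that pellets gray to white forms better tumors, and repeatedly filling the dishes pushes it toward a dark, dendritic state that establishes poorly. Those cells are probably more differentiated and slower to divide. They still exclude trypan blue, so his count gave false reassurance, and doubling the dose would leave their condition unchanged.

The essential correction is to abandon this culture and control density from a new thaw. He should split it first at 50–60% confluence and use it after three to five passages, none of which may reach 80%. On a 10 cm dish, that limit is roughly 6 × 10^6 cells. Since 1.5 × 10^6 can get there in a day, he needs to measure growth and spread the cells over more dishes. Every centrifugation is a chance to check them. A black pellet means another thaw regardless of viability, and dark medium or dendrites should put him on alert.

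For the repeat, he should select seven- to nine-week-old mice and omit those with gray or black skin after shaving, where hair growth encourages leakage. The dose stays at 2 × 10^5 viable cells, from a suspension at least 95% viable and held on ice for under an hour. A gentle pull should move skin and bleb together, confirming that the needle was shallow enough.

By day 4, more than nine in ten mice should carry a tumor over 2 mm, with most measuring 2–4 mm. Otherwise, he should audit color, confluence, counting, viability, and needle depth. Tumors below 2 mm rarely exceed 5 mm by day 12, so their exclusion should be specified beforehand and applied before vaccine assignment. Group sizes must accommodate final diameters of about 5–15 mm.

Support for the color check comes from a single laboratory, and pigment may simply mark crowding. Logging pellet shade against tumor diameter will show how much it matters in his hands.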